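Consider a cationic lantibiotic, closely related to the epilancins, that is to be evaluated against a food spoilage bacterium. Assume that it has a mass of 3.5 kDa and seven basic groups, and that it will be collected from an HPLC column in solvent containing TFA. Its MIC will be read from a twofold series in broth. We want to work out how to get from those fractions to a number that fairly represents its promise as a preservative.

Begin with what enters the well. A positively charged peptide must be accompanied by anions, and after this purification they are trifluoroacetate. Drying removes free TFA but leaves these counterions, so adding water gives a solution of the trifluoroacetate salt.

Epilancin 15X prepared in that way looks much less potent than it does after repeated lyophilization from HCl. We assume that the counterion causes the difference, which is likely but unproven. We also assume that our relative behaves similarly. That makes exchange the best bet, though the size of its benefit may differ.

Next, find a way to remove the anion. HCl converts trifluoroacetate to TFA, which escapes under vacuum while chloride stays behind. One milligram of a 3.5 kDa peptide is about 0.29 µmol, so seven basic groups give 2 µmol of sites. Since 2 mM HCl contains 2 µmol per mL, supplying about two equivalents requires the following volume:

Volume in mL = mass in mg × number of basic groups ÷ molecular mass in kDa.

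Our starting volume is therefore 2 mL per mg. Much stronger acid can damage dehydroamino acids, so we drive the exchange by repetition.

The procedure follows. Dilute the fractions with water until they freeze well, and lyophilize. Dissolve the solid in the calculated volume of 2 mM HCl, freeze in liquid nitrogen and lyophilize overnight, for at least three rounds. That count comes from bench practice and cannot be deduced from the arithmetic.

Finally, an MIC is the stock concentration divided by a dilution factor, so any error in the stock passes directly into the result. Because exchange alters the salt mass and loses peptide, measure the concentration after the final dissolution in sterile water. Confirm the intact mass, and use fluorine NMR or ion chromatography before claiming complete removal. Begin with twofold dilutions from 20 to 0.01 µM, the range for sensitive strains, and assess the candidate on the MIC of its exchanged form.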